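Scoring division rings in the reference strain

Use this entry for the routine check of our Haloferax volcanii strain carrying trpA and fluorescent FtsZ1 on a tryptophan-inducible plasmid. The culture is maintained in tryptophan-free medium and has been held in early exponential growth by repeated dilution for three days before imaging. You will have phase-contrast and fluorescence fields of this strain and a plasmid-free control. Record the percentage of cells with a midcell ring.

These images arise because basal expression supplies a little tagged FtsZ1, which joins the cell's own division ring. Interpretation gets harder in stationary cultures. There, leak produces several dim spots that take about 12 hours of regrowth to clear, while continuous induction can give, just as often, a persistent focus roughly tenfold brighter that is probably aggregated. Our cells have been dividing for days without inducer, so neither condition applies. Score them directly, with no extra regrowth.

1. Outline cells in phase contrast, so that faint cells are included in the total.
2. Use the same exposure and display range for the strain and its control, because weak rings must be judged against autofluorescence.
3. Mark a cell positive when a band crosses its middle. A fixed definition keeps different scorers consistent.
4. Divide positive cells by all cells scored and multiply by 100. A simple percentage is enough, since the question concerns ring presence.
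5. Enter each independent culture separately, because fields from one flask do not show variation between cultures.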